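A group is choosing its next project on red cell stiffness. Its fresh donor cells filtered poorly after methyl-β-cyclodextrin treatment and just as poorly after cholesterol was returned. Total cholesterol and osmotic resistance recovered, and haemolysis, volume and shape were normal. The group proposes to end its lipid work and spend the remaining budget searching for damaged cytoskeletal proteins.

**1. Do these data justify the change of direction?**

They do not. The proposal assumes that add-back rebuilt the original membrane. Content and osmotic resistance can both recover while cholesterol-enriched domains at the rim remain absent, so cholesterol has not been ruled out.

**2. What should be measured before the money is committed?**

The group should stain living untreated, depleted and repleted cells with the cholesterol-binding probe mCherry-D4, using 0.55 µM for 25 minutes at 20 °C. After washing and identical brief spreading on poly-L-lysine, confocal images give domains per cell face and the rim fraction, which is rim domains divided by all domains. Both must return to limits fixed in advance from untreated replicates.

**3. How would the answer guide the spending?**

If both recover and filtration stays poor, searching for other damage becomes reasonable. If the rim stays bare, the rescue was incomplete, and trying other add-back regimens comes first. Those cells would also help separate cholesterol amount from arrangement, though they would not prove that rim domains control deformability.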